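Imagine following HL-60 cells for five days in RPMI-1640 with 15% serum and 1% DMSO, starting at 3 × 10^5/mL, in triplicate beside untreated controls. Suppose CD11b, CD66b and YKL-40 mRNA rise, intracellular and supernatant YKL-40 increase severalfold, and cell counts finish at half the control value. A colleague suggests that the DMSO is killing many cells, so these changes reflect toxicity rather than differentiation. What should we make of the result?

A cell count reflects division minus loss, so a halved count could mean either death or slower growth. Untreated HL-60 cells starting at 3 × 10^5/mL should reach roughly 2–3 × 10^6/mL, which puts the treated cultures at about three to five times their starting number. Losing just one doubling in five days explains the gap, and maturing cells withdraw from the cycle.

Dying cells could also raise supernatant YKL-40 by leaking it. If killing occurred without differentiation, however, existing protein would simply move into the medium, with no reason for intracellular YKL-40, its mRNA and two myeloid maturation transcripts to rise together. Selective survival of already mature cells is also a poor explanation in an expanding culture. Moreover, 1% DMSO is at the mild end of the usual differentiating range for HL-60, where most cells remain viable at day five. Some apoptosis is expected, but far too little to produce this pattern.

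The result is best read as granulocytic differentiation, with slowed proliferation and increased YKL-40 production and release. Supernatant YKL-40 should be expressed per viable cell, and trypan blue exclusion during counting should show the colleague that death is minor.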